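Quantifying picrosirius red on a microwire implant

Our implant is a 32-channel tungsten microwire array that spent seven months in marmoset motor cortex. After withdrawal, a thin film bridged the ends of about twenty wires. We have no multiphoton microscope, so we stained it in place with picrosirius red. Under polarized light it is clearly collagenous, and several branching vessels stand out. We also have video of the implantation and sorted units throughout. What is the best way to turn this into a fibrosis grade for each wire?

Accepted answer: First find out where the film came from. Picrosirius red shows collagen in healthy pia as well as in scar, and wires can carry pia away as they are withdrawn. Grading by stained area could therefore label all twenty wires fibrotic even if their ends sat in cortex with no capsule. Excluding vessels won't fix that, since the membrane itself stains.

Leave the film attached. Photograph the entire array end-on through a series of focal planes, then from the sides to record tissue at the base, along the wires and at their ends. Draw the vessel network from the end-on images.

Now take two frames from your video: bare cortex before entry, and the implant in position. Use the second to mark the wire locations on the first. Reverse your drawing as in a mirror and superimpose it. **If the vessels take the same routes, the film contains original pia.** Support for this test is limited, and wires can bend, so confirm that the agreement deteriorates when you slide or turn the drawing.

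Next, look up the units on wires under the matching area. High-amplitude spikes argue that the wires entered cortex and the pia reached their ends during withdrawal. Check that these persisted into the last sessions, as growing meninges can push an implant upward. With poor signals, you cannot distinguish displacement from failure to penetrate.

Finding pia does not rule out accompanying scar. If you fixed promptly and your preparation permits it, add a nuclear stain. Cell-dense collagen continuing from the base down the wires, with no distinct vessels, points tentatively toward new growth.

Finally, label each wire's adherent tissue pial, probably fibrotic or unresolved. Grade fibrosis without the pial tissue, both including and omitting unresolved wires. Should the video never show the surface clearly, state that the film's origin and in vivo position are unknown.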